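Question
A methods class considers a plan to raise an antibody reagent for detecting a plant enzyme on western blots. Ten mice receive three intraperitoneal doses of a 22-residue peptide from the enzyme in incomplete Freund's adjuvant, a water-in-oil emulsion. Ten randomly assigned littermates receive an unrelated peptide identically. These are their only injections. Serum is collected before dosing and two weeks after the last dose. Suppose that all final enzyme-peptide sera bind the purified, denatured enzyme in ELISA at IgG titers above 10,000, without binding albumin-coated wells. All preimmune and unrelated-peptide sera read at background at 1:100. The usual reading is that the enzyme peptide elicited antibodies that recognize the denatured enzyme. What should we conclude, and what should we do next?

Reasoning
A titer above 10,000 means that highly diluted serum leaves IgG on an enzyme-coated well. The question is whether that could happen without the enzyme peptide having elicited antibodies that recognize the enzyme.

Existing antibodies, perhaps against plant proteins in chow, could produce binding, but every preimmune serum is blank at 1:100. Intraperitoneal oil can cause inflammation and broadly reactive antibodies, which a preimmune comparison would miss. However, randomized littermates received the same emulsion on the same schedule and also remained blank. Adjuvant, age and handling therefore cannot reasonably explain a separation of more than a hundredfold.

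The IgG might bind plastic or blocking agent, but it should then bind the albumin wells too. Antibodies to a carrier or linker are not a candidate, since none is described and there were no other injections. A contaminant in the purified enzyme could be the target, but the mice received only a peptide, so this would require an accidental cross-reaction in all ten while the matching sequence went unrecognized.

It might seem doubtful that a free peptide could work without a carrier or mycobacterial adjuvant. Yet 22 residues can accommodate both a B-cell epitope and a helper T-cell epitope, and incomplete Freund's adjuvant can support such a response. Weak immunogenicity was a reasonable worry beforehand, and the supposed IgG titers answer it.

The usual reading therefore stands with high confidence: the enzyme peptide elicited antibodies that recognize the denatured enzyme. Failure to bind the folded protein would matter little, because western blots also present denatured antigen. Whether the sera detect the natural amount of enzyme among other plant proteins remains unmeasured, and the intended application tests that directly.

The class should proceed to western blots of plant extract, running the purified enzyme alongside and using the control sera already collected, then keep the sera that give the cleanest band at the expected size.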